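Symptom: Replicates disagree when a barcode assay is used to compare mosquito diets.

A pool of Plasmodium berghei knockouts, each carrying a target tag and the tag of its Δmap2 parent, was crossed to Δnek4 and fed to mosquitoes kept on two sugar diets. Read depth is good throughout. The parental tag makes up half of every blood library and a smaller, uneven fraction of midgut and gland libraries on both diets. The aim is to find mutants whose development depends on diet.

The telling detail is that the parental tag leaves 50% only inside mosquitoes. With two tags per mutant, a neutral background would stay at half throughout. Δmap2 can behave this way in Δnek4 crosses, possibly through defective sporozoite development, so do not assume that sequencing failed or that diet is responsible.

To diagnose it, calculate parental reads / (parental + target reads) separately for every replicate, stage and diet. Blood replicates set the benchmark for scatter. Low or erratic mosquito values mean that the female-only line should be replaced.

To fix it, rebuild the pool in Δhap2 and pilot the cross on both diets. Repeat the calculation on fed blood, midguts at about day 12 and glands at day 21. Support for Δhap2 is limited, so scale up only if its share holds near half.

Meanwhile, compare each target with the fed blood after excluding parental reads from the totals. That removes artificial enrichment but leaves any genetic interactions, so existing diet hits remain provisional until confirmed with clonal knockouts.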